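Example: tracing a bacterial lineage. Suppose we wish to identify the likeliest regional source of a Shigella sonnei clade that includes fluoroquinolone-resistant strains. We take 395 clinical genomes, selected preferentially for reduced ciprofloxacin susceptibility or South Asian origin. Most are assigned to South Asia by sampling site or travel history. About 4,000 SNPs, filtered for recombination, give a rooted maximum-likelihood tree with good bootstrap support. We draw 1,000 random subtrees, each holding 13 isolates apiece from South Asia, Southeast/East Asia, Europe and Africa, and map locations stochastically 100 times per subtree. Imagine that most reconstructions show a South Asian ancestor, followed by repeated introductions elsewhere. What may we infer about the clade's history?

Ancestral reconstruction tends to favour heavily sampled locations, so the South Asian majority deserves attention first. Each subtree, however, contains 13 isolates from every region, which removes that numerical advantage. Without geographical signal, the inferred ancestor should vary among regions or remain ambiguous.

Selection could still matter if susceptible, early-branching relatives were collected mainly from South Asia. Reversing the result would require substantial older diversity to have been missed elsewhere. That is possible, but selecting for reduced susceptibility also admits early, single-mutation precursors of resistance from other regions, so it more likely limits confidence about the deepest, susceptible ancestry than overturns the source.

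Handling and labelling offer little alternative explanation. Culture and storage can cause plasmid loss and a few mutations, far too few to rearrange a tree built on about 4,000 SNPs. Travel histories may misplace occasional infections, but unrecorded South Asian travel would tend to weaken this signal.

South Asia is therefore the likeliest source of the clade among the four regions compared, with repeated subsequent spread elsewhere. The analysis does not identify a country or establish direct transmission routes. Locating the origin of resistance itself requires mapping the gyrA and parC mutations onto the tree.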